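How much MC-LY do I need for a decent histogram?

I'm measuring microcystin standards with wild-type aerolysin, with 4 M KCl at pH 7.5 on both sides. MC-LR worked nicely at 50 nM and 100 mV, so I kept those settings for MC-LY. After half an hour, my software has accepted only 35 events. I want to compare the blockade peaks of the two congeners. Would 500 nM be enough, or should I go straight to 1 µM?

Go down to 25 nM or less, and raise the voltage to 160 mV.

Your event counter cannot tell an empty pore from an occupied one, so open the raw trace. You will probably find long stretches of blocked current, some with two levels. Aerolysin takes up these peptides readily, and MC-LY stays inside a long time at 100 mV. Although 50 nM suits MC-LR, it can already be excessive for MC-LY. Adding more would encourage stepped blockades that fail to clear and obscure the peak you want. Whether these reflect aromatic sticking or a second molecule entering is unsettled.

Start with fresh solution and look for single-level events that return to baseline. The safe concentration is only roughly known, so dilute again if steps persist. Once the trace is clean, be patient, since under one event per second is workable.

Accumulate more than 500 events using three or more pores. Compute 100 × (I₀ − I)/I₀ from the open current I₀ and blocked current I, and fit a Gaussian. Repeat MC-LR at 160 mV so the peaks are comparable.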